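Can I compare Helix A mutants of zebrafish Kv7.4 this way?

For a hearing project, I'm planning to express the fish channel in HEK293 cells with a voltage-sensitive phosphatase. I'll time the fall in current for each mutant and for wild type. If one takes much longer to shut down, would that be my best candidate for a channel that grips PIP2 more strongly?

Check the size of its current before choosing it. In CHO cells, Kv7.2 channels containing the Helix A substitution A337T or A337G shut down slowly even though they need more PIP2. Fish Kv7.4 may or may not do likewise, and your own controls can tell you.

Measure pA/pF at +40 mV for mutant and wild type, both with and without PIP5K to raise PIP2. Include wild-type Kv7.2/Kv7.3, whose current should grow if the enzyme is active. Then time decay and recovery separately, starting with +100 mV for 10 seconds and −20 mV for 30 seconds.

Why would a channel that needs more lipid be slow to respond to its removal? The cause hasn't been settled. Perhaps less PIP2 sits at the sites needed for opening, while its movement on and off them, or the associated shape change, is slower. The measurements are useful either way.

Keep your slow mutant as a tighter-binding candidate if its baseline is normal and PIP5K adds little. If it starts small and catches up, report a higher PIP2 requirement with a delayed response, and don't rank its affinity.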